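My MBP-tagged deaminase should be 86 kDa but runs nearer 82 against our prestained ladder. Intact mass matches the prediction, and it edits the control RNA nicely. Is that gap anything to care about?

No, that gap is nothing to worry about. A difference of 4 kDa at 86 kDa is under 5%, which is well within the normal error of sizing by SDS-PAGE. Intact mass is by far the more accurate measurement and would readily have revealed a truncation of that size, and editing of the control RNA shows that you have active enzyme.

A couple of ordinary effects can account for the difference:

- Prestained ladders give only approximate sizes. The attached dye changes how the markers migrate, and their apparent weights shift between gel and buffer systems, such as Tris-glycine and Bis-Tris with MOPS.
- Proteins of equal mass do not always run together. Charge and the amount of SDS bound vary with composition, so a full-length protein can consistently run a little fast or slow.

I would go ahead and use the prep without further checks. Note in the batch record that it runs at about 82 kDa with this ladder and gel type, and keep the gel image with the mass spectrum so that the next person does not wonder about it. If you want a closer size estimate for a figure, use an unstained ladder, although the band may still not land exactly at 86. For concentration calculations, use the predicted mass and extinction coefficient of the whole fusion, including MBP.

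It is also worth setting aside a few small aliquots at −80 °C as a reference. Running one beside each future prep, both on the gel and in the editing assay, will tell you more about batch consistency than the ladder can.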